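A cell biologist who gently opens cells and spins down their organelles naturally assumes that protein left in the liquid was free in the cytosol. Yet tiny transport vesicles also stay suspended, and their sealed cargo swells the count until a much faster spin removes them.

Biofilm imaging has its own bystanders. Bacteria that have merely settled in a flow chamber stain like attached ones, making a poorly adhering strain look competent unless the channel is flushed. Each sample includes more than its name implies, as do some sent to our facility.

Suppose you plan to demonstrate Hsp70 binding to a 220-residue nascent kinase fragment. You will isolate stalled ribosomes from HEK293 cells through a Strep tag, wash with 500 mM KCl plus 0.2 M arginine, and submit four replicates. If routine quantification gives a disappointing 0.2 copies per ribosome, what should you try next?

That figure covers the whole particle, and pooled measurements lend the target whatever sits next to it. Like vesicle cargo or settled bacteria, Hsp70 on the ribosome would be counted in the wrong category. Even your low number may exaggerate chain binding.

Further cleaning could backfire here. Such washing can detach most 40S subunits, and residual Hsp70 appears to bind eL24, probably because this bridging protein has been uncovered.

Before trying to recover supposedly lost chaperone, ask us to check for small-subunit depletion and for eIF6, which marks free 60S. Send several identically prepared chain lengths, plus material for crosslinking in HEPES with 100 mM KCl, magnesium and no arginine. We will search against the chain, all ribosomal proteins and accompanying factors. Provided the chain crosslinks elsewhere, flat occupancy with exclusively ribosomal contacts should be reported as probable background.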